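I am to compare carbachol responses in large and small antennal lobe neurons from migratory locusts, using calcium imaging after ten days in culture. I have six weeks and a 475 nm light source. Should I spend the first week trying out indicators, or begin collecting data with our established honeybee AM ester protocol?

The second option trusts a delivery method across a species boundary. Yet cells decide where their contents end up, and a misplaced tool looks feeble. I recall that the gene editor MAD7 works poorly in one yeast with a standard nuclear targeting tag, possibly because too little reaches the DNA.

My tool is a dye that must remain in the cytosol. Any trapped elsewhere would glow without following the calcium I care about. I would underestimate responses and could miss a real difference between the groups.

The analogy can't choose a dye for me, but the locust facts can. These neurons rapidly sequester and pump out several familiar AM indicators, whereas Cal-520 AM loads well. I'll take the pilot week and start there. After a ten-minute wash in L15 with 10 mM HEPES, pH 7.3, I'll load at 8 µM for 90 minutes at 30 °C. I'll require diffuse fluorescence throughout a session, and a strong rise with the ionophore calcimycin at 5 µM, before comparing any cells.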